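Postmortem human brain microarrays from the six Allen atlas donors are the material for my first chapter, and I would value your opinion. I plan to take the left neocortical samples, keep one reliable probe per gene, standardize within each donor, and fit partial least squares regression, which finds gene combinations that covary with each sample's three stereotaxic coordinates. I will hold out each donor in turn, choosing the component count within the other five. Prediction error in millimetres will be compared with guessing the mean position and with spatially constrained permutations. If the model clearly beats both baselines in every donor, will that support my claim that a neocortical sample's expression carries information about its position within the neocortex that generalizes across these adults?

The six donors supply on the order of 1,200 left neocortical samples, about 200 each, against perhaps 15,000 genes. With so many more predictors than samples, overfitting is my first thought. However, each model compresses the genes into a few components, and both the weights and the component count come from five donors. Noise fitted in those brains cannot systematically improve predictions in the sixth. Standardizing within the held-out donor uses no coordinates, so it does not reveal the answers either.

Spatial smoothness comes next. Neighbouring samples resemble each other, so 200 samples might amount to only a few dozen independent observations, and naive shuffling would exaggerate significance. But no test sample has a neighbour from its own brain in the training set, and the spatially constrained permutations address chance alignment between smooth maps. A smooth gradient that recurs in different people is itself the positional information being claimed.

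Could anatomical imprecision distort the result? The hemisphere is about 170 mm long, and guessing the mean position should miss by roughly 50 mm. Registration errors are more like several millimetres. Adding an independent 5 mm error to a 30 mm prediction error in quadrature gives about 30.4 mm, which is negligible and works against the model anyway. Restricting the samples to left neocortex also removes easy wins from distinguishing cerebellum or subcortex.

Six people is a small sample, so I consider whether one unusual brain could carry the finding. It could dominate a pooled average, but success is required in every donor separately, and a donor-specific artefact would not transfer. The claim also extends only to these adults. Regional differences in cell composition may well supply the signal, but that would explain the information without undermining it.

Yes, clearly beating both baselines in all six donors would support your claim as worded, and I say that with high confidence. None of these concerns is large enough to change the chapter, so go ahead as planned.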